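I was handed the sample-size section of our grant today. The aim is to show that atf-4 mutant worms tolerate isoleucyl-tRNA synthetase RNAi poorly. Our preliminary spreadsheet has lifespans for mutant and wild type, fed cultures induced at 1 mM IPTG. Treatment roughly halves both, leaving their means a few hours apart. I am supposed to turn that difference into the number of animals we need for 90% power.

Before calculating, I need an effect size worth trusting. With wild-type life halved, the knockdown may be overwhelming any protection ATF-4 provides. I could budget thousands of worms to chase a gap that our own dose has flattened.

I'll request a pilot at 0.1, 0.25 and 1 mM IPTG, with corresponding plates and vector controls, going lower if necessary until wild type loses just 15–20% of its lifespan. That window isn't established for this clone, so I'll compare genotypes at two nearby doses and base the power calculation on those data.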